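Can more replicates rescue a measurement that its own support distorts?

To measure RNA bound to protein, researchers trap crosslinked complexes on a membrane. For unknown reasons, certain membranes also trap RNA that was never crosslinked. Every repeat on that product carries the excess, which a non-crosslinked control reveals.

To count active ocean microbes, researchers tag their new protein with dye. Setting the cells in agarose before tagging raises the background, perhaps through retained dye. Dim cells disappear, and counting more fields merely repeats the undercount.

The mechanisms may differ, but both solids introduce a consistent error that averaging cannot remove.

Exercise.

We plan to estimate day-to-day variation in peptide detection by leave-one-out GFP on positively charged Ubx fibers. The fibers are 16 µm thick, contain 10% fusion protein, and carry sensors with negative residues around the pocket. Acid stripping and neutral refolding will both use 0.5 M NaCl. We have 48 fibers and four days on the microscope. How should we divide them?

Solution. Like the membrane and gel, Ubx is present in every replicate and is assumed to do nothing. However, its positive surface appears to bind the negative edge of the stripped pocket, preventing peptide from returning. Here the error is lost signal. All four days could agree closely, and we would have measured the reproducibility of a sensor that does not respond.

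Correct the preparation before allocating fibers. The planned 0.5 M NaCl is inadequate: sensing requires 1.0–1.25 M in the stripping bath and again during refolding. Going up to 1.5 M produces too much background. Use 1.25 M, and prepare twelve fibers each day, six to receive 120 µM peptide overnight and six to receive buffer. Normalize for diameter, and check on the first day that the groups separate. Then compare their ratio across days.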